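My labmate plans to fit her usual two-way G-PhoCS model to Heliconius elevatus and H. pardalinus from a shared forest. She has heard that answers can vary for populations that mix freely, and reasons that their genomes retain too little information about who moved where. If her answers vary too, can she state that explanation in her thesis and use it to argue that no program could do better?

She can offer it only as a possibility. Above roughly one migrant per generation, runs on these species do contradict each other about how much gene flow occurs and which way. Information loss near panmixia is unproven, since chain length or the prior could be responsible, so her claim about other programs does not follow.

She should compare Nm = M × recipient θ / 4, both ways, across three seeds. Unless the runs concur and matched simulations validate direction, the thesis should report high gene flow, leave its precise amount and direction open, and drop the wider claim.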